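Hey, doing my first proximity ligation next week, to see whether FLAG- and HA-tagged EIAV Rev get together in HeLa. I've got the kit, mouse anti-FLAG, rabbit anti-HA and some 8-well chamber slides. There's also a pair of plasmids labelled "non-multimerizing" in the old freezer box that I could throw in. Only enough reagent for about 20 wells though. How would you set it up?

I'd run one eight-well slide, repeat it independently, and keep four reactions spare. Include the "non-multimerizing" pair only after sequencing confirms the mutations, tags and that it's EIAV Rev. If it's plain L95D, skip it: that mutant also loses nuclear localization, so fewer dots could just reflect where it sits. Better options, now or next round, are L95D with a C-terminal SV40 nuclear localization signal, which partly restores localization, or E109K, which localizes normally but retains some self-association.

1. Use two wells for wild-type FLAG-Rev plus HA-Rev.
2. Use two for the mutant pair, if suitable.
3. Give each wild-type construct one well alone, with both antibodies, to measure background.
4. Pair FLAG-Rev with an unrelated, similarly localized HA protein in one well, to measure crowding.
5. Use the last for a positive control, ideally a FLAG-HA double-tagged protein.

This week, titrate the antibodies by ordinary immunofluorescence, starting around 1:500 to 1:1,000, and check how closely the mutants match wild type in expression and localization. If they're far off, fewer dots won't mean much.

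Seed about 20,000 cells per well and transfect 25 to 50 ng of each plasmid, topped up to 200 ng with empty vector and a little GFP marker. At 24 hours, fix in 4% paraformaldehyde for 15 minutes, permeabilize in 0.2% Triton for 10, and follow the kit. Remove the chambers and outline the wells with a hydrophobic pen so 40 µl covers each, and never let them dry.

Count dots in at least 50 GFP-positive cells per condition at identical settings, reducing DNA next time if dots merge. Signal shows proximity within roughly 40 nm, so back it up with co-immunoprecipitation.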